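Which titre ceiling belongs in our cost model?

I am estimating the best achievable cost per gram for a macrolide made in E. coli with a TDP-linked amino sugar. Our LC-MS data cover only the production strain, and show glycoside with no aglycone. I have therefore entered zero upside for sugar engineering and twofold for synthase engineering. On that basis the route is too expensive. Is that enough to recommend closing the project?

Measure a matched strain lacking the sugar genes before recommending closure. Your zero assumes that those genes leave polyketide output unchanged, but they can suppress most of it even with complete conversion. Calculate R as the producer's molar glycoside plus aglycone over the control's molar aglycone, and treat 1/R as approximate headroom. If R is very small, deleting competitors for the sugar precursor (rmlC, wecDE and vioAB, where present) could yield an order of magnitude. That size is poorly established across systems, so test the deletions and cost the measured titre.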